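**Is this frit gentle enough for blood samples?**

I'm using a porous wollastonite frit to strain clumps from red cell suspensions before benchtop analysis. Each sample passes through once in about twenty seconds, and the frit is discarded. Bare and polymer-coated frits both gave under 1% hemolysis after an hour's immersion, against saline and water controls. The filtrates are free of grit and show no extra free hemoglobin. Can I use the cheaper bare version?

**Best answer**

Most people would compare the one-hour result with the usual 2% limit and pick the bare frit, and here that is right.

Wollastonite is reactive, so for an implanted scaffold you would also measure at 24 hours, with controls of the same age. Prolonged ion exchange can produce late lysis and reveal differences between coatings. Your cells leave the ceramic after twenty seconds, however, so an hour already far exceeds their exposure, and your filtrate check covers damage from flow. Go ahead, and record both the test duration and the working contact time.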